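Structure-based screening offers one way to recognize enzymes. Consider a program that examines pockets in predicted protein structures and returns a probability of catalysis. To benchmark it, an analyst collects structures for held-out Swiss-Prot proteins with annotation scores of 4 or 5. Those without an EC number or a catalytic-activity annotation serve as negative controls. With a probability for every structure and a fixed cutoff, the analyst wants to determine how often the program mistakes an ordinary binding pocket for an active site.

The controls must be graded before their flags can be counted as errors. An annotation score reflects how much is recorded, and catalysis may appear only in fields the filter ignored. As a rough guide, one control in twenty to one in six may show catalytic evidence, and only around three in five may have a supported noncatalytic role. These proportions rest on limited evidence and may vary with taxon and release.

The apparent false-positive rate is (1 − c)f + cs, where c is the fraction of controls that are enzymes, s is the fraction of those flagged, and f is the true rate. If c = 0.10 and s = 0.50, a true 2% appears as 6.8%. Test recall cannot stand in for s, because training on similar mislabels may suppress detection.

1. For every control, flagged or not, collect names, families, EC and reaction annotations, catalytic Gene Ontology (GO) terms, qualifiers and cautions from the newest release. Where possible, recover obsolete entries by exact sequence matches to archived records.
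2. With predictions hidden, apply rules in a fixed order. Identify inhibitors, pseudoenzymes and noncatalytic subunits before trusting enzyme-like names.
3. Assign "enzyme" for an explicit EC, reaction or catalytic GO annotation, and "likely enzyme" for name, family or tentative evidence. Assign "nonenzyme" for a recognized noncatalytic role without catalytic evidence, and "uncertain" for insufficient or conflicting evidence. Read samples of each grade and refine the rules.
4. Tabulate each grade's size, mean probability and fraction flagged.
5. Describe the overall rate as positive calls among proteins lacking enzyme annotation. Add the rate among supported nonenzymes, both with and without the uncertain group, because supported cases may be easier.

Enrichment of flags in the two enzyme grades suggests that label errors contribute, whereas flags on supported nonenzymes are probably program errors. Confidence alone cannot separate them. The grades are not assays, and family and GO assignments inferred from homology can share the program's mistakes.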